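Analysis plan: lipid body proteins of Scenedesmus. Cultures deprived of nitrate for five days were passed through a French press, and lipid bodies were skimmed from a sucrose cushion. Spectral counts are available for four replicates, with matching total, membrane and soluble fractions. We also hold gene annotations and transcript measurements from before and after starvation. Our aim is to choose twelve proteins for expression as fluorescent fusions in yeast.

Abundance in the lipid body fraction will be the primary basis for selection. Requiring enrichment could lose authentic coat proteins, which may occupy no greater share of a crude isolate than of its controls. Enrichment alone would also pass many doubtful, scarce proteins.

**Sample acceptance.** We will require intact droplets on staining and high abundance of the known coat protein. Its enrichment, even if absent against all three controls, will neither disqualify the material nor define a threshold.

**Quantification.** Proteins must have at least two peptides and occur in all four lipid body replicates. Within each sample, we will calculate q = spectral count/protein length and A = q/sum of all q. Mean A across replicates will represent abundance. We will divide the lipid body mean by each control mean separately, recording a flag wherever the control lacks the protein.

**Eligibility.** The most abundant 10% will enter the pool with no further evidence. Other proteins may enter through any one of four routes: a ratio exceeding ten against any control, detection solely in lipid bodies, a transcript increase exceeding fivefold, or homology pointing to lipid-related function.

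**Allocation.** Obvious contaminants, such as photosystem subunits, will be set aside. Most of the twelve constructs will come from the head of the abundance ranking. Between comparable proteins, enrichment over all controls will take precedence, although a few constructs will go to abundant proteins without enrichment, preferably those resembling coat proteins. Induction will not advance a scarce protein, and lacking a hydrophobic anchor will carry no penalty, since residents need neither feature.

**Validation and limits.** Fusions will be scored against a neutral lipid stain, with only a minority expected to colocalize. Negatives will remain inconclusive because yeast may lack algal binding partners. Support for the ranking is slight and retrospective, so we will review the cutoffs after seeing which candidates localize.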